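Dear student,

A yeast geneticist would naturally assume that a mutant growing happily on calcofluor, a dye that inhibits chitin-rich cells, has regained no chitin. Yet on rich medium a moderate dose can miss partial recovery. Another medium exposes it, possibly by boosting chitin production, while simply adding dye can inhibit the wrong strains.

Likewise, a neuroscientist might take dark neurons to be uninfected by a labelling vector. But the label needs an activating vector too, and a dilution that serves the hippocampus can leave infected cerebellar cells unlit, probably because their threshold for switching on is higher.

In both, a real capacity falls below what the customary test can register. Now to your plan.

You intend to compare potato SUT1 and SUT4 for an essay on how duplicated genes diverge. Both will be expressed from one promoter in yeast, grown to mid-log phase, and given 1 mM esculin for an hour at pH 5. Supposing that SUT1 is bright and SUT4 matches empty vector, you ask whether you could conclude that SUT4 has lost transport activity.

Your single concentration is like that one dye dose or dilution, and it suits SUT1. Low-affinity SUT4 is probably mostly empty under it. You could build an evolutionary story of lost function on a difference of degree.

So you could conclude only that uptake was undetected. Active SUT4 can sit at background in 1 mM esculin and emerge at 8 mM. Other groups' findings are mixed, so run both concentrations yourself at pH 5, each with empty vector. Unlike the geneticist, you should raise the dose, but you too must show specificity. Include 20 mM sucrose, which should nearly halve uptake at 8 mM, and separate glucose and sorbitol controls, which should barely change it.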